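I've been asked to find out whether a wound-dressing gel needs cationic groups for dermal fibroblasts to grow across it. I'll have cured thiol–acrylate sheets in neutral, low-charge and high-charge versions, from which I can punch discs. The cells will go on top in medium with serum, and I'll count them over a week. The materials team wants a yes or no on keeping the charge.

Most people would rinse the discs, seed them and pick whichever holds the most cells. My difficulty is that this misleads with glioblastoma cells in serum on one family of thiol–acrylate gels. There, rinsed neutral gels look poor, yet after water dialysis and ethanol they carry about tenfold more live cells at a week and match highly charged gels. I could end up telling the team to keep something they don't need.

I'll ask for sheets cast from sterile ingredients and divide the discs from every version, above all the neutral one, into two lots. One lot will only be rinsed. The other will be dialyzed in water for several days and then spend 1 hour in 70% ethanol. I won't drop either step, because neither is known to be enough alone.

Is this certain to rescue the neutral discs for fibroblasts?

No. It is established for a single glioblastoma line, and even there the cause is unknown. Fibroblasts may need the charge however I prepare the discs, which is why I'm running both lots.

All discs will then get three washes in PBS and 1 hour in medium at 37°C. I'll seed both lots from one suspension on the same day, with plastic wells alongside. On days 3 and 7 I'll count live and dead cells and photograph their shapes. Live counts can hide things: with glioblastoma cells, treatment leaves more dead cells on highly charged gels, and cells on weakly charged ones still end up mostly round.

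Then I'll set the charged-to-neutral gap in the rinsed lot against the gap in the treated lot. If it remains, I'll tell the team that the benefit survives this treatment, though that doesn't rule out residues. If it disappears, I'll tell them that fibroblasts don't need charge to colonize treated discs, and that we should treat all discs before comparing recipes.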